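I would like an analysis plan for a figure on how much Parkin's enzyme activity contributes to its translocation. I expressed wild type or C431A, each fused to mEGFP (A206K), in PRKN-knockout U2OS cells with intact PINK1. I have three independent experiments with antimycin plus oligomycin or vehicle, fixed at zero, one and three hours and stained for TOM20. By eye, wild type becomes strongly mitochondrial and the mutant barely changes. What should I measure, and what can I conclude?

Your existing constructs can answer this through a direct comparison. The main concern in such experiments is a tag that self-associates. Dimeric GST or oligomeric Ash can bring inactive Parkin onto depolarized mitochondria through phospho-ubiquitin binding, concealing its need for catalysis. Your mEGFP carries A206K and is monomeric, so that concern does not apply and there is no need to reclone.

1. Choose cells within the same range of total green fluorescence for both constructs. Exclude saturated images and dying cells using rules set in advance.
2. Hide the sample labels and define a positive cell as one with clear Parkin enrichment on TOM20-stained structures.
3. Score over 100 cells per condition in each experiment. Divide positive cells by all eligible cells to obtain the fraction showing translocation.
4. For a continuous measure, subtract background and make a mitochondrial mask from TOM20. Divide green intensity within the mask by total green intensity for each cell. Diffuse protein also overlaps the mask, so compare this value with the matching vehicle control.
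5. At each time point, calculate the treated value minus the vehicle value for each construct. The difference between those two increases estimates the contribution of catalysis.
6. Plot the three experiment means individually, and use experiments as the replicates for statistics.

If the numbers agree with your impression, conclude that efficient translocation in these cells requires Parkin's catalytic activity. Wild type deposits ubiquitin on mitochondria, PINK1 phosphorylates it, and the new phospho-ubiquitin recruits more Parkin. C431A has only the few sites available without this amplification.

Describe the mutant as poorly recruited over three hours, since a faint signal does not show that it is unable to bind. Keep the claim to localization, because these images do not measure mitochondrial clearance.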